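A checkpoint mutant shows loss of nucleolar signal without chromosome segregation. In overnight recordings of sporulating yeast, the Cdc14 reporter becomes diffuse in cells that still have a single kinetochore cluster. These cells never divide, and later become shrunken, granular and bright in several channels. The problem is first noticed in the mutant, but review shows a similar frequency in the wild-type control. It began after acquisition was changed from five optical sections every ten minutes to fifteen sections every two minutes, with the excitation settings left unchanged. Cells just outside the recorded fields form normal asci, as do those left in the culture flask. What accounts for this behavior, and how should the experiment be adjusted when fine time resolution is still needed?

This is almost certainly phototoxicity. Three times as many sections, five times as often, delivers fifteen times the light. Wild type is equally affected while unilluminated neighbors sporulate, which argues against the mutation, medium or chamber. The diffuse Cdc14 probably reflects nucleolar breakdown in dying cells, whose shrinkage and broad autofluorescence are typical, so it should not be scored as anaphase release.

Bring the total dose back to roughly its original level. Start with five to seven sections about 1 µm apart every three minutes, at a quarter of the previous exposure or power. Recover signal with 2 × 2 binning and accept noisy but scorable images. Reduce blue excitation first, avoid violet light, focus with transmitted light or hardware autofocus, and use hardware triggering so that illumination stops between exposures.

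Also restrict fast imaging to the hours that matter. Leave cells in the flask through early prophase, or synchronize them with inducible NDT80. If two-minute resolution is essential, record short windows in successive fresh fields.

Test this in one night by running wild type at the original settings and two or three candidate doses in separate fields. Choose one that preserves both division timing and ascus formation, since delays appear before death. Repeat the mutant comparison afterward, because even survivors in the affected recordings may have been slowed.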